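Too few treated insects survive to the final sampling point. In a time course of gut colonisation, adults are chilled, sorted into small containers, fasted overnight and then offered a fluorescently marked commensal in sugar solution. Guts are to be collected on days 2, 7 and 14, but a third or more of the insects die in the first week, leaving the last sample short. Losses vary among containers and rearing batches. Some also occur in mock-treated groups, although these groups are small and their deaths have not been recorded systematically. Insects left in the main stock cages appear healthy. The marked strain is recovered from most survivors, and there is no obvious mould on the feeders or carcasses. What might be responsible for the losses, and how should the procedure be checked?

The likeliest cause is handling stress, particularly chilling followed by an overnight fast, since mock groups also die while stock insects stay healthy. Poor access to food or water in the small containers comes next. Harm from the bacterial dose is less likely, but cannot be excluded without proper mock records, and recovery from survivors does not show that the strain is harmless.

1. Record deaths daily in every container. Losses in the first two days suggest chilling or fasting, continuing losses in particular containers suggest feeders or drying, and an excess over mocks implicates the inoculum or the way it is offered.
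2. Split one batch of matched age and sex into five groups: transferred without chilling, chilled only, chilled and fasted, full mock, and full treatment. Use at least three containers of about 20 each, shuffle their shelf positions and follow them for a week. The step at which mortality rises is the one to fix. Confirm with a second batch.
3. If handling is responsible, chill small lots for only a few minutes on dry paper, away from ice and condensation, or transfer by aspirator. Allow a day of recovery before fasting, provide water throughout, and try a fast of four to six hours. Food dye in the meal will show whether enough still feed.
4. If even unchilled insects die, match humidity to the stock cages, reduce crowding and check that feeders neither dry out nor leak sticky syrup.
5. If treated insects fare worse than mocks, check whether a dense bacterial meal is their only drink. In mosquitoes at least, lack of clean water can then add to the deaths, whereas mocks get water from their clean sugar. Compare both groups with and without a separate sterile water feeder, checking gut loads because water may reduce bacterial intake. Also wash the cells free of spent medium, try tenfold and hundredfold lower doses, and replace the meal with sterile sugar within a day. Plate a few moribund insects, as loads far above those in healthy ones suggest overgrowth.

For the next time course, assign separate containers to each sampling day and start about twice the number needed for day 14. Report survival alongside colonisation, because survivors may underrepresent heavily colonised insects.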